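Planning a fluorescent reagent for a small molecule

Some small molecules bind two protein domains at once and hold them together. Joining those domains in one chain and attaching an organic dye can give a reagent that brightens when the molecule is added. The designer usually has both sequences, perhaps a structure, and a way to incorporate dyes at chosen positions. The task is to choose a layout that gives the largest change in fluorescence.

Count the tryptophans in each domain, checking their accessibility if a structure exists. Start with one N-terminal dye, then a short flexible spacer, the richer domain, a flexible linker and the poorer domain. Order matters because tryptophans quench through close contact, which ligand binding partly relieves. Resist adding a linker dye, even though this benefits some antibody sensors. Quenching that persists after binding contributes no signal, and a second dye can reduce the response. This guidance comes from a single domain pair, so compare both orders when resources permit.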